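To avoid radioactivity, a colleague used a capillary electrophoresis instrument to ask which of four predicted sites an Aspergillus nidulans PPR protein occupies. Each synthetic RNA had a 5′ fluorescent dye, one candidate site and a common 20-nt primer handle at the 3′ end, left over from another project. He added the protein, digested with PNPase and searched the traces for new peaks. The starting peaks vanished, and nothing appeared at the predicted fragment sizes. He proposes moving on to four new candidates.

These traces cannot rule out the first four. The handle is a 3′ tail on which PNPase can load, and once moving, the enzyme may strip a protein from a short site and consume the rest. Even a tail less than half this long can allow that. Occupied and empty sites would then look alike on any detector.

The essential repair is to remove the handle, so that each RNA terminates 0–1 nt after its site in a free hydroxyl. The dye can stay at the 5′ end, with up to 2 nt before the site. He should retain any longer native form of each motif, since the estimate of one base per repeat runs short when fungal repeats go undetected.

He can then proceed as follows.

1. Incubate a trace of RNA with about 1 µg protein in 15 µL for 20 minutes on ice, as a starting condition.
2. Treat with 0.2 µg PNPase at 25°C for 30 minutes, with 2 mM magnesium and 2 mM phosphate present.
3. Stop the reactions and add a fixed amount of internal standard to correct for injection differences.
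4. Divide the corrected area of the original peak by its area in a protein-only reaction. This allows for nucleases in the preparation. A positive result is a retained peak, possibly reduced, with no new stall peak.
5. Verify that more protein preserves more RNA, that BSA does not preserve it, and that a nonbinder of similar size and composition is lost.
6. Examine negatives by gel shift before abandoning them.

To locate an edge afterwards, he can try yeast Dis3 with flanks of about 9 nt upstream and 12 nt downstream, expecting a stop 3–5 nt downstream of the site.

Displacement is an inference from one protein, and findings across laboratories are inconsistent. Including the handle-bearing RNAs in the repeat will show whether the tail matters here.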